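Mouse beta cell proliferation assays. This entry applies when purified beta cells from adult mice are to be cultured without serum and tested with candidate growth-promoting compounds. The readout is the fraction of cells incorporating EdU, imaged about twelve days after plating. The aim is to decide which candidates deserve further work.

1. Add compounds and vehicle by day 1. Serum-free adult rat beta cells stay viable but lose their proliferative response to methylprednisolone by day 6. That deadline is established only for rat cells and that steroid, so early dosing is a precaution in mouse.
2. Renew treatments every 72 hours until imaging. In rat cells, continuous steroid sustains DNA synthesis for two weeks.
3. Supply 10 µM EdU for the final 72 hours, so that slowly cycling cells accumulate label.
4. Because delay could hide activity, retest any late-start negative from day 1 before discarding the candidate.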